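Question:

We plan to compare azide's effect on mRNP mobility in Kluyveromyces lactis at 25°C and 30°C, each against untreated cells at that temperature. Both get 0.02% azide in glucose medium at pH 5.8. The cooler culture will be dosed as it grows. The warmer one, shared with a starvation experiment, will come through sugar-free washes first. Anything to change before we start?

Best answer: Temperature itself alters diffusion, but your matched untreated cells cover that.

I'd look at the unequal lead-up to dosing. Cells in identical media can behave differently because of where they have just been. Baker's yeast drives its ADH2 promoter strongly when grown on ethanol, yet weakly on reaching ethanol by exhausting glucose in minimal medium, possibly through limited protein synthesis. Your washes could leave a comparable imprint, making warmth seem protective.

In baker's yeast, azide added straight to a growing culture slows mRNPs about twice as much as azide after washing, probably by acidifying the cytosol more. I can only suspect this in your species. Split one culture, dose half directly and half after washing, and compare slowing at 30 minutes against correspondingly handled controls. A gap would implicate delivery. For the temperature comparison, use a single delivery protocol throughout.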